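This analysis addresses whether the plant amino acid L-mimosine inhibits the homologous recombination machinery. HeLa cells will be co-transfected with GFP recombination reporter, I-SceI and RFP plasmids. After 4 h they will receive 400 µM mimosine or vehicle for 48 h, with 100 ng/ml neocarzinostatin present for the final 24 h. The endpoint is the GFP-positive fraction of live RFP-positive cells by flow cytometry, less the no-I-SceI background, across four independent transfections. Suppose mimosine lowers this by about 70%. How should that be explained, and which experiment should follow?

Let's start with what makes a cell green. I-SceI must cut, recombination must repair the break, and GFP must accumulate. Recombination works mainly in S and G2, and 400 µM mimosine is a standard way to arrest HeLa cells around the G1/S boundary, largely through iron chelation and nucleotide depletion.

Now suppose the recombination machinery is untouched. We add mimosine at 4 h, before much I-SceI has been made, and within about a day most cells are arrested. Vehicle cells keep passing through S and G2, and neocarzinostatin then tends to hold them in G2, widening the difference. We could easily lose 70% this way. Gating on live RFP-positive cells and subtracting background corrects none of it. Weaker protein expression could contribute too, although RFP intensity would reveal a large effect.

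So we should explain the fall as most likely due to cell-cycle arrest, with inhibition of the machinery unproven. Next we should measure EdU incorporation and DNA content under these exact conditions. For the direct test, we pulse with EdU, give mimosine for only a few hours, irradiate, and count RAD51 foci relative to γH2AX in G2 cells, alongside a RAD51 inhibitor control. Fewer foci in phase-matched cells would support a real repair defect, while normal foci would favour arrest.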